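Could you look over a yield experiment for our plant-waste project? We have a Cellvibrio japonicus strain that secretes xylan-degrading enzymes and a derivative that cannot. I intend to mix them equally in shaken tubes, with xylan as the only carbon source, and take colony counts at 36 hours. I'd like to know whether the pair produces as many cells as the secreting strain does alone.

Track several mixtures until growth levels off, using 0, 20, 50 and 80% non-secretors, a constant secretor inoculum, and both scarce and plentiful xylan. A 36-hour count alone could mistake lateness for loss. Non-producers depress endpoint yield in albumin-fed Bacillus subtilis, and a large share can halt both partners, although it remains open whether that lasts. Test this in Cellvibrio, because outcomes vary by lab and some mixtures even surpass pure producers. Keep your equal mix if it matches the reference, sample later if it merely trails, and use proportionally more secretors if it finishes low.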